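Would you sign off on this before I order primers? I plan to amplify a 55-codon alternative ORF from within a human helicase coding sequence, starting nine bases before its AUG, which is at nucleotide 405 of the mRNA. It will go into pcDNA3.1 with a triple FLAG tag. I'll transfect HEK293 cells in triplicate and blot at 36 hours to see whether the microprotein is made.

Your forward primer treats the immediate context of a start site as all that it needs. Yet sites can owe their recognition to much longer stretches, and fall nearly silent without them. You're leaving out almost 400 bases, so all three replicates could agree on a false negative.

With only Kozak context ahead of it, an internal ORF can be scanned past, giving abundant message and no visible protein. Keeping the native upstream region can rescue it, even at the price of additional AUGs. The evidence is limited to one gene and nobody knows the mechanism, but two more plasmids are cheap insurance.

Before ordering, add a primer at the transcript's 5′ end. Make that long construct and a copy with its upstream AUGs mutated, which is the likelier high producer. Compare all three for protein and mRNA by DNA transfection, as the difference may dwindle with mRNA and run backwards in a cell-free kit. Then check that knocking out the microprotein's AUG removes the band.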